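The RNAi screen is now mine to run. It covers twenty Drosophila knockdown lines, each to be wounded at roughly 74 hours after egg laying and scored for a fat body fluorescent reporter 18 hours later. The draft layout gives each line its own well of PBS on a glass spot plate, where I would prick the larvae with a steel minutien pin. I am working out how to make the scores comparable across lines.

The wells of PBS worry me most. A spot plate and a steel pin do nothing to lower the pressure inside a larva, so I should expect gut and fat body to come out through many wounds. Practice will not reliably fix that, and I could end up scoring damaged tissue as a knockdown effect.

I will give each line a 50 µL pool of mineral oil on about eight sheets of parafilm instead. With the entry point covered, I will prick the flank at abdominal segment 7 or 8. Each batch then spends ten minutes on ice, still in its oil, before going onto food. I need staggered starts to keep that interval equal, and each line's unwounded controls need the same treatment. Animals with tissue hanging out get discarded, and wounded ones count only if they have a dark clot.

I have no measured yield for oil, and my pin is coarser than a 1 µm tungsten tip. Before committing the crosses, I will use spare larvae to count extrusions after the hold and survivors the following morning.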